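A hasty reader, seeing mice freeze little after watching others learn to fear a tone, might call them poor social learners. Yet in the C57BL/6J strain, merely housing observers alone from the day before weakens their later fear learning, for unknown reasons. In general, a difference credited to the subjects may belong to their circumstances before testing.

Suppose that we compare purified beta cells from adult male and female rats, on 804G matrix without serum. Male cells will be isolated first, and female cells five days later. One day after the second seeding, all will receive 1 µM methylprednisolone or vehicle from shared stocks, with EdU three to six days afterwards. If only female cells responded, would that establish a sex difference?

The groups reach a common test after unequal waits. Whatever state develops during waiting goes into the test with them, and shared reagents cannot undo it. The male cells resemble the separately housed mice, since they will have spent six days in untreated culture against one day for the female cells. The design could therefore produce an apparent male insensitivity where none exists.

The resemblance implies no common mechanism, and the beta-cell effect is itself unexplained. Adult rat beta cells in these conditions can lose their proliferative response to glucocorticoids by day 6, even though they stay viable. A negative from the male cultures would be inconclusive, however many wells agreed.

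Time each culture from its own seeding. Start both on day 1, and never beyond day 3, renewing medium and steroid every three days. If a later readout is needed, prolong exposure, which sustains recruitment for two weeks. For example, treat each on its own days 1–12 and label on days 9–12, alongside vehicle wells.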